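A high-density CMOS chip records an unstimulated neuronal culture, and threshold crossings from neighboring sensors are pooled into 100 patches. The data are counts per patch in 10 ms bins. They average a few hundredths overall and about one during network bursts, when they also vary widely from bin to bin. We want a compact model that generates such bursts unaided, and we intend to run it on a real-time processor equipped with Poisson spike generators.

Begin with how the counts arise. Spikes excite other patches, firing has an upper limit, and sustained activity tires the cells. Let H be a bias plus filtered spikes from other patches, minus adaptation, and write the mean count as λ = λmax/(1 + exp(−H))^γ. Fit λmax and γ, since an exponential alternative generally fails to burst.

Represent fatigue, in place of self-history filters, by c ← c(1 − dt/τ) + S·dt/τ, where S is the count. Fit about five timescales and gains shared across patches. These provide refractoriness after bursts.

Next, represent the scatter by a random gain g from Gamma(shape r, scale 1/r), with S drawn from Poisson(gλ). Averaging over g gives a negative binomial with variance λ + λ²/r and zero probability (1 + λ/r)^(−r). Variance doubles at λ = r, so fix r near the boundary between quiet and bursting, starting at five times the median patch's mean count. Fit under this likelihood.

The central consequence follows. For r = 0.2, variance at λ = 0.04 is just 1.2 times Poisson, so conditions for ignition barely differ. At λ = 1 it is six times Poisson, and the zero probability is 0.70 instead of 0.37. Because saturation discards most of the drive from large counts, the extra zeros dominate, and they appear to bring bursts down.

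Plain Poisson sampling with the same parameters should therefore yield frequent, longer bursts. Refitting under Poisson is a different change, which should yield very sparse bursts, apparently through couplings that cannot hold the high state. On the processor, retain the original fit and draw g independently for every patch and bin.

Finally, run the model on its own spikes, because even models unable to burst predict the next bin well. Check durations, sizes, intervals and patch activation order against the data. This argument has only limited, qualitative support, so run both samplers to find the size of the effect.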